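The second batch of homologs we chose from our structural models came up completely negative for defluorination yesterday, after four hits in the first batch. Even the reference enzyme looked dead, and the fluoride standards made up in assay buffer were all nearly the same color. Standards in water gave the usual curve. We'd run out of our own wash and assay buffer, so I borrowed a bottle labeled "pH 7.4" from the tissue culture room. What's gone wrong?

The borrowed bottle was almost certainly PBS. Assuming you use a zirconium or lanthanum dye assay, phosphate ties up the metal and swamps the fluoride response. Standards that work in water but fail in buffer show that the readout failed, so your second batch hasn't really been tested yet.

1. Ask the bottle's owner what it contains, and compare zero and high fluoride standards in water, borrowed buffer and freshly made assay buffer. Only the borrowed buffer should erase the difference.
2. Exchange the proteins, including the reference, into your usual buffer. Use two desalting passes or dialysis with several changes, because PBS contains about 10 mM phosphate and even slight carryover can interfere. For whole cells, wash three times.
3. Spike a known amount of fluoride into one exchanged sample. If it reads correctly, check the reference enzyme, then rerun the batch with standards in the same buffer and one of your earlier hits.
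4. If the spike reads correctly but the reference stays dead, make fresh preparations in your own buffers.

Keep any of yesterday's reaction mixtures that haven't had dye added. The enzymes may well have worked in PBS, and a fluoride electrode with TISAB and matched standards, or fluorine NMR, could recover those results today.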